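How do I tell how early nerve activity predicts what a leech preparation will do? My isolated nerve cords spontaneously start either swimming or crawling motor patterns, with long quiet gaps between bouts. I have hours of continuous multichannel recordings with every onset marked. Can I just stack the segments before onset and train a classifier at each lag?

Slow signals remember their state, so segments that differ at onset also differ earlier, even when they forecast nothing. Your lead time could just be measuring that memory.

Instead, tile the gaps with past-only windows labelled swim, crawl or nothing within several horizons. Preserve those proportions, and check whether adding nerve activity improves held-out log loss, scoring bout type and timing separately.

For a stacked plot, label permutation is an inadequate control. Simulate your fitted dynamics, release bouts from swim- or crawl-associated states through a rate-matched random gate, and compare the curves.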